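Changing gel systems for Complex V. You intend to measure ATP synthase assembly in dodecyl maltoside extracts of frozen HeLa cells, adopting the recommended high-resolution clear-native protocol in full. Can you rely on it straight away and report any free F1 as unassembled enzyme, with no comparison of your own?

Check it first. Blue-native gels show free F1 in some such extracts, probably through Coomassie detaching it, but clear-native is only the first alternative to try. It cannot undo breakage during freezing or extraction. Run equal amounts of one extract by both methods, blot for ATP5A, and compare F1 relative to holoenzyme. If the proportions match, investigate the sample and its preparation before reporting a defect. If clear-native gives proportionally less F1, proceed with that entire method, including its dye-free, mixed-detergent cathode buffer and its loading mix.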